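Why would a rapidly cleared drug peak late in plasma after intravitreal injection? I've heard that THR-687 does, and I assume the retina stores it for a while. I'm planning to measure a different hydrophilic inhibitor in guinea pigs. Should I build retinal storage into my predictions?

THR-687 does peak at around 12–24 hours in rabbits and minipigs, where direct vitreous-to-blood modeling predicts two. Passage through eye tissues is one possible reason, alongside drug-specific binding or slow routes outside the eye.

Different labs and drugs show different timing, so test yours. Simulate immediate and slow transfer, then sample frequently from hour one across several vitreal half-lives. If the direct curve fits, keep it. If the peak clearly lags, add an empirical transit compartment B, with dB/dt = vitreal outflow − k2·B, feed k2·B into plasma and fit k2.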